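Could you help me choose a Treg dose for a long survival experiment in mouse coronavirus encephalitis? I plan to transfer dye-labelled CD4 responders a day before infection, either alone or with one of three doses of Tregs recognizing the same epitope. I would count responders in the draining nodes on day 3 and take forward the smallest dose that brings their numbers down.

That rule could discard a dose that works. On day 3, these Tregs raise responder counts and dye dilution in the node while lowering counts elsewhere, so suppression looks like enhancement.

Harvest each dose group and the responder-only controls on days 3, 4 and 5. Get absolute responder counts from node, spleen and brain, excluding transferred Tregs, and read dye profiles in node and spleen. Take forward the smallest dose that lowers spleen and brain counts and restrains node division on days 4 and 5, even if it swells the early node count.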